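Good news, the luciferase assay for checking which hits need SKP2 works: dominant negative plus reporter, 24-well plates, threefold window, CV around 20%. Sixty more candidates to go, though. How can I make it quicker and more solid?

I'd move to 96-well plates and confirm hits by removing SKP2 itself. A dominant negative can shield substrates from other ligases or binding partners, so it doesn't prove that SKP2 is required.

1. Reverse transfect in white plates, starting with 100 ng DNA and 15,000 cells per well for 293T or similar. Use master mixes and a multichannel, and fill the edges with PBS.
2. Run each candidate in triplicate with dominant negative and empty vector side by side. Sixty fit on about eight plates, including positive and negative controls on each. Repeat on another day.
3. Normalise to a weakly expressed Renilla, if you don't already, and use an add-and-read reagent such as Dual-Glo. Pilot one plate first, aiming for a CV near 10%, since 20% is marginal with a threefold window.
4. Retest positives with two independent SKP2 siRNAs at 10 to 20 nM for 48 to 72 hours. Check that SKP2 falls and p27 rises, then rescue the best with resistant SKP2. A hit unaffected by siRNA could reflect shielding or just leftover SKP2. Evidence on shielding is mixed, so check those hits by knockout with add-back.

If your cells tolerate losing SKP2, CRISPR knockout pools could replace the dominant negative throughout. They take two or three weeks to make, but test the requirement directly.

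Blocking SKP2 can arrest cells in G1, so counterscreen with p27 overexpression to catch hits that merely follow the cell cycle.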